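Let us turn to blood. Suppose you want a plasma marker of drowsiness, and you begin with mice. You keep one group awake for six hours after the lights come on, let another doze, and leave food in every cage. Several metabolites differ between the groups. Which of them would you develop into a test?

Any of them might reflect energy balance. Such mice can lose around 5% of their weight, and appetite may hold steady or more than double. Labs differ, so check yours: measure intake, and compare each animal's weight with its own at that hour on two previous days. When weight falls, equal rations leave the cost of waking unmatched. Add fasted mice that can sleep, or supplement the deprived ones. When eating rises, match it or fast both groups, remembering that bigger meals can still leave a deficit. Pursue the markers that food cannot explain.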